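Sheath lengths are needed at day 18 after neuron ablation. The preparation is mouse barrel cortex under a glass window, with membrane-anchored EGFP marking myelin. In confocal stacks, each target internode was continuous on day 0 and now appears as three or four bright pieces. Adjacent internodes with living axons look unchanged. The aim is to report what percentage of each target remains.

Most people first total the pieces and divide by the day 0 length. That probably overstates loss.

**Likely cause:** Sheaths without axons can retain dim membrane between their bright parts, below confocal detection. Neither normalization nor sharp neighbors excludes this, because only affected sheaths develop the dim stretches.

**Remedy:** Run the measurement, including baselines, with two-photon excitation at 920 nm. Tune power, averaging, and threshold on already degenerating sheaths until their bridges show. Overlay the baseline trace and search each break slice by slice with the contrast turned up. Keep bridged stretches in the length, discounting just shortened ends and blank gaps exceeding the working limit of about 1.5 µm. Report 100 × day 18 length / day 0 length.

**Verification:** The bias has not been quantified, and two-photon imaging can miss membrane too. Capture targets and healthy neighbors with both modes in one visit. A confocal shortfall unique to targets estimates the error.

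**If confocal is your only option:** Label the percentages as likely minimums. They still show that sheaths outlive axons.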